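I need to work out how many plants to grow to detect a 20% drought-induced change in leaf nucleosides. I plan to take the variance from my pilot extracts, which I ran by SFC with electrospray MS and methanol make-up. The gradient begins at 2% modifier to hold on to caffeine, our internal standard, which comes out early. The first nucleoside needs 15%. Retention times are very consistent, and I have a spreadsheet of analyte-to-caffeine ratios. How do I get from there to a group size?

Check those ratios before using their variance. Caffeine elutes in nearly pure CO2, where the spray can pulse despite make-up flow and steady retention. That noise would enter every ratio and inflate your group size.

Start at about 11% modifier, a few points below your first nucleoside. Evidence for this remedy is preliminary, so inject six spiked replicates at each start and compare the scatter in raw areas and ratios. Confirm that the nucleosides stay resolved and caffeine clears the solvent front. Then rerun the pilot extracts with the better start, and use that variance in your power calculation.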